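A formulation scientist would assume that, as an oily drug preparation is digested, the drug in the watery phase is lowest at the end. I read that it can instead plunge within minutes and partly rebound, possibly because early digestion products briefly overload the medium. So a final value needn't show how deep a fall has been.

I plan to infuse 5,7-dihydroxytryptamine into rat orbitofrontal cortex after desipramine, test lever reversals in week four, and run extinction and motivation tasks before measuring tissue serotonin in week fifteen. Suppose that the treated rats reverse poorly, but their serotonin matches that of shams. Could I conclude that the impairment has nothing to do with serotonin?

I'd be inferring an early state from a late sample, and anything that recovers in between will look less disturbed than it was. My infusion is the start of digestion, week four is the trough, and week fifteen is the last tube. I might dismiss serotonin even though it was scarce throughout the reversals.

So no, I couldn't. Orbitofrontal serotonin can climb from a fifth of sham at three weeks to normal by about three months, although medial prefrontal recovery is only partial. Since I can't resample a brain, I'll add identically infused rats and their own shams, collect them as reversals begin, and power that comparison for a deficit of roughly 80 percentage points.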